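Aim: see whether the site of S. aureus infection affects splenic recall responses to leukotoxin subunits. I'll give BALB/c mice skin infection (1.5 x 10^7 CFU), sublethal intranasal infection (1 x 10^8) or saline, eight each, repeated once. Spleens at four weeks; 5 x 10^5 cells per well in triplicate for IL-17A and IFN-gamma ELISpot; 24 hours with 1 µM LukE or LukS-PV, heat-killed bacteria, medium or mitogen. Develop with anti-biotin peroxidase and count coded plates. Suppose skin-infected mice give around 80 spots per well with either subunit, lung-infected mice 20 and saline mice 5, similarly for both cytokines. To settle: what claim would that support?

The first question is whether the stimuli could damage the cells being counted. LukE and LukS-PV are S components of two-part leukotoxins, and each needs an F partner to form pores. Supplied singly as purified proteins, they should act as antigens even at 1 µM. Innate stimulation by contaminants is also an unlikely explanation, since the same preparations give only five spots in saline mice. The medium wells will show whether previously infected spleens have raised spontaneous secretion.

A second concern is that two cytokines do not capture all memory T cells. Lung infection might favour cells making other cytokines, or cells that remain in the lung and its draining nodes. To reverse the ranking for total splenic memory, the unmeasured population would have to be large and strongly biased towards the lung group. IL-17A and IFN-gamma are principal T cell outputs against S. aureus, and both move together here, so there is no sign of one response being traded for the other. In any case, unmeasured cells would not alter a conclusion about these two cytokines.

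The inocula also differ, as may the duration of antigen exposure. However, the lung group receives nearly seven times more bacteria, so a smaller administered dose cannot explain its weaker response. Differences in clearance and local toxin expression are part of what distinguishes the two infection models.

The result would support the claim that, in BALB/c mice at four weeks, this skin infection leaves stronger splenic IL-17A and IFN-gamma recall responses to LukE and LukS-PV than this lung infection does. The counts correspond to 160, 40 and 10 spots per million cells, giving about a fivefold difference after subtracting the saline value, with a weak response still present after lung infection. The heat-killed bacteria wells will indicate whether the difference extends to other staphylococcal antigens. Protection and memory within the lung would need separate measurements.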